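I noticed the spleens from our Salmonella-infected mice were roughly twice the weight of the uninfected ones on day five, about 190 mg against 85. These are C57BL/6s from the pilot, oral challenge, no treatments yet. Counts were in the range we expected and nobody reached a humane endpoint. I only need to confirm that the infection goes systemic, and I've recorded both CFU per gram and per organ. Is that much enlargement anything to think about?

No, that's normal. A doubling of spleen weight by day five is typical of systemic Salmonella in C57BL/6 mice, and reflects recruited inflammatory cells and red pulp expansion. Together with your spleen counts, it confirms that the infection has spread.

Use CFU per organ as your main figure, since enlargement dilutes the per gram value, and keep spleen weight as a handy secondary readout for the treatment study. Day five is a sensible endpoint to keep, because these mice can deteriorate quickly after that with a virulent strain.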